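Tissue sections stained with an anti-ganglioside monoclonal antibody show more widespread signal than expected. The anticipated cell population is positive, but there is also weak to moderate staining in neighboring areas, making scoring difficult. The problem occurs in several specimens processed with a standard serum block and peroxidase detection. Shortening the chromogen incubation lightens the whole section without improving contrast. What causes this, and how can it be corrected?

The likeliest cause is excess primary antibody binding nonspecifically, which shorter development cannot correct. Compare no-primary, matched isotype and known negative tissue controls.

1. If only the isotype or negative tissue stains, titrate the primary two- to tenfold lower, incubate overnight at 4°C and lengthen washes.
2. If the no-primary section stains, suspect endogenous peroxidase, biotin or secondary binding. Quench with 0.3% aqueous hydrogen peroxide and use cross-adsorbed, biotin-free detection suited to the isotype.
3. If controls are clean but positive cells have halos, ganglioside may have spread during processing. Use formaldehyde-fixed frozen sections, avoiding alcohols, acetone and detergents.

Persistent staining may reflect real expression or shedding. Check by TLC overlay of extracts from dissected regions, and score using a lineage marker and a fixed intensity threshold.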